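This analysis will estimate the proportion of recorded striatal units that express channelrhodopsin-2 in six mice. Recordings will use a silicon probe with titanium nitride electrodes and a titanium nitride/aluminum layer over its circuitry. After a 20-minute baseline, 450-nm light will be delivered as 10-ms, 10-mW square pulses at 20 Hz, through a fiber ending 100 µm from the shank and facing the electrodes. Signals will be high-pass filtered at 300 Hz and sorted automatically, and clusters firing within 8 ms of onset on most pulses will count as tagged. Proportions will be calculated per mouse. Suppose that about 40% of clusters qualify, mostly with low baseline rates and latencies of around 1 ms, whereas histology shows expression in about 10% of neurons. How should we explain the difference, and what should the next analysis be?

My first thought is that recorded units aren't a random sample of neurons. Light can recruit otherwise silent medium spiny neurons, which would enrich for expressing cells with low baseline rates. But going from 10% to 40% requires a sixfold enrichment in the odds of detection. That is possible, so I need to look at the timing. Synaptic recruitment fits poorly, since local connections are mostly inhibitory and 1 ms is too fast. Even direct activation usually takes a few milliseconds in these hyperpolarized cells, although intense light can shorten that.

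Then I consider the probe itself. It faces 10 mW from only 100 µm away, roughly hundreds of mW/mm² for a typical fiber. Shielding over the circuitry doesn't ensure that the electrodes and exposed silicon are insensitive to light. A square pulse can produce an abrupt photovoltage, and a 300-Hz high-pass filter turns its edges into spike-like transients. The sorter could split these into several clusters that are nearly silent at baseline and fire on almost every pulse at about 1 ms. That matches the observations, and the tagging rule would accept them all.

So I think the excess most likely comes from photoelectric artifacts, and I wouldn't report 40% as an expression estimate. I would next inspect unfiltered, pulse-aligned traces for simultaneous deflections across many channels, near-zero jitter, and a matching transient at light offset. I would then remove or blank the artifacts, re-sort, and require each tagged unit to have spontaneous spikes whose waveform and spatial footprint match its evoked spikes. Very quiet cells and spikes hidden by blanking will remain unclassifiable, so the revised per-mouse proportions need not equal 10%. Finally, I would run the same pipeline in an opsin-negative mouse to measure false tagging, and use ramped, lower-power pulses for further recordings.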